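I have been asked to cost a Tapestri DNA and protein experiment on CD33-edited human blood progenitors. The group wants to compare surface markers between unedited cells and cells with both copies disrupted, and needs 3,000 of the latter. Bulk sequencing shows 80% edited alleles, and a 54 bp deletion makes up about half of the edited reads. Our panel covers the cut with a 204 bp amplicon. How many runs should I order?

The usual shortcut is to square 0.80 and expect 64% biallelic cells. But this assay can undercount deletions over roughly 40 bp in short amplicons, even with both primer sites intact, and ours leaves only 150 bp. I should provisionally count only small indels: 0.80 × (1 − 0.50) = 40% reported editing. Assuming independent alleles, that gives 16% called biallelic, so I could need four times as many cells. Evidence for this loss is limited, so before ordering I will compare pilot deletion sizes with bulk, then divide 3,000 by the pilot's biallelic fraction and genotyping rate.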